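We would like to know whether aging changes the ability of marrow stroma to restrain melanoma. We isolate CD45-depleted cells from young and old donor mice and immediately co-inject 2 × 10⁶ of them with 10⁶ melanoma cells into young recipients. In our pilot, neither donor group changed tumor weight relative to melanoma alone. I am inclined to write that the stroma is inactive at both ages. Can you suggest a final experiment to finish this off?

Calling both preparations inactive would mistake a failure at one dose for a lack of activity. Fresh stroma can give clear suppression at one cell per ten melanoma cells, little at matching numbers, and none at the twofold excess you used. An age difference could be hidden as well.

First, retest both ages at 10⁵ stromal cells, leaving the isolation and the 10⁶ melanoma cells unchanged. Using fewer melanoma cells would only push the ratio higher.

Place that comparison within a series of 0, 0.1, 1, and 2 stromal cells per tumor cell for each age, perhaps adding 0.03 in case the optimum is lower. Reports from different labs conflict, and old marrow may behave differently, so you need to see these curves for yourself. Plan on roughly twelve recipients per group, collect tumor weights at about day 14, and confirm the best ratio with new donors. Resist increasing the dose if stromal cells are scarce by day three, since they probably act early.

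Next, show that the effect is specific by giving the same number of CD45-positive cells or tumor-derived fibroblasts.

With an effective dose established, compare fractions from each age. CD31-negative cells, above all those without CD105, are the likeliest suppressors. Subpopulations might counteract one another at high doses, although that remains unproven.

Then quantify Ly6G-positive cells in the tumors. They usually increase with suppression and seem necessary for it, whereas T cells seem dispensable. Removing Ly6G-positive cells can make tumors smaller by itself, so you need four arms: depleting antibody and isotype control, each with and without stroma.

Finally, confine your claims to co-injection at the tested doses. With one melanoma dose, you cannot say whether the ratio or the stromal count governs the response.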